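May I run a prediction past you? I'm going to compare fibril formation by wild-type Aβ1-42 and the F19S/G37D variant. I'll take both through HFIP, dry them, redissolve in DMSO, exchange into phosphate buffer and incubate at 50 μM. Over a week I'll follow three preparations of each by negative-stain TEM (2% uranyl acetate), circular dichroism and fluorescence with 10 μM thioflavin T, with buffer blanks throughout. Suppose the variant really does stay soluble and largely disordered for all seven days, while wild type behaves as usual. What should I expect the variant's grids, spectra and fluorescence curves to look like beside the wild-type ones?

Each method sees a different aspect of assembly. Negative stain outlines objects bigger than a few nanometres, circular dichroism reports the average backbone conformation, and thioflavin T becomes bright when it binds the cross-β structure of amyloid. A soluble, disordered peptide should therefore look almost blank by two methods and give a recognisable spectrum by the third.

On the wild-type grids I'd expect small globular particles and curved protofibrils early, followed within roughly a day or a few days by long, unbranched fibrils about 7–12 nm wide, often tangled together. The variant grids should resemble the buffer grids throughout, perhaps with occasional specks or amorphous deposits, but without fibrils.

By circular dichroism, wild type may start largely disordered, then develop a minimum near 218 nm and a positive band near 195 nm as β-sheet forms. The signal may weaken later as fibrils settle. The variant should keep a minimum near 198–200 nm, with little signal around 218 nm, and its day-seven spectrum should nearly overlay the first. Seeing that region depends on your buffer exchange removing the DMSO, which absorbs strongly there.

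Wild-type fluorescence should climb to a plateau well above the blank, probably within hours to a couple of days. At 50 μM the lag may be too short to catch, and its timing will vary somewhat between preparations. The variant's curve should stay flat, at or near the dye-only level.

Could the variant still form tiny, disordered oligomers that all three methods miss? It could, but those would give the same empty grids, coil spectrum and flat fluorescence, so neither the prediction nor your fibril comparison changes. They would matter only if you claimed it was strictly monomeric. You should see a clear contrast, with wild type forming amyloid and the variant forming none detectably over the week.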